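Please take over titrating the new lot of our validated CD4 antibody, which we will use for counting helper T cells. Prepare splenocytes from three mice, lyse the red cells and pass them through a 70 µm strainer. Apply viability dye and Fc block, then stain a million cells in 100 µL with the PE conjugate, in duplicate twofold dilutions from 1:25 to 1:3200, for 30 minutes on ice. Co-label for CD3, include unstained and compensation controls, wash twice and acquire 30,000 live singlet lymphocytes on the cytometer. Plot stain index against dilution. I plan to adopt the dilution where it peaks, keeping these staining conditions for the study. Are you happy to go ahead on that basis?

What matters here is whether the chosen dilution will separate helper T cells from their neighbours just as well in the study, so I considered where cells, antigen or signal might be lost.

CD4 can be clipped during enzymatic tissue digestion, but your preparation involves only red cell lysis and straining. Some cells will disappear during lysis and washing, yet those losses should be similar across dilutions and should barely affect fluorescence per surviving cell. Staining on ice limits internalisation, and two washes remove free conjugate without being likely to strip a validated antibody.

The antibody could also end up on the wrong cells. Dead cells and Fc receptors are covered by the viability dye and block. Some splenic dendritic cells really do express CD4, but the CD3 label excludes them. Within the CD3 gate, the CD4-negative cells, mostly CD8 T cells, provide a good internal negative. As a rough estimate, 30,000 lymphocytes should give several thousand events in each population, which is ample for the stain index.

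Antibody depletion could make the most dilute tubes sensitive to cell number and volume. That would matter if you later scaled up, but you are keeping the same conditions. The peak might also fall slightly below saturation, which would be a concern for measuring receptor density. For counting a bright, discrete population, separation is the relevant criterion. Finally, the optimum could lie outside the series, but a 128-fold range is likely to bracket it for a PE anti-CD4 reagent, and the plot will show whether it does.

None of these risks warrants a change. I am happy to go ahead as planned and adopt the dilution at the stain index peak, and I am confident it should serve for counting helper T cells under these conditions.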